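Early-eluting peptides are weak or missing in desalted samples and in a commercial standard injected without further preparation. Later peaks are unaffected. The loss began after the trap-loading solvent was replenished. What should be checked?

Check the new loading solvent first, because too much organic or missing acid would let hydrophilic peptides wash through the trap to waste. The untreated standard rules out desalting as the main cause, and the timing points to that bottle.

Remake it in clean glassware from fresh stocks, typically 0.1% TFA in water with 0 to 2% acetonitrile. Check whether formic acid was substituted for TFA, since it retains small, polar peptides less well, and whether the line went into the correct bottle. Keep the suspect solvent for comparison.

Purge the loading pump and lines thoroughly, flush the loop, and equilibrate the trap with at least 20 bed volumes. Then inject the same standard and compare its early peak areas with a run from before the change. Recovery confirms the cause.

If the loss persists, check that strong needle wash is not reaching the sample path and that loading time and flow have not increased, since excess loading volume also washes off weakly retained peptides. Next, inject directly onto the analytical column, if the plumbing allows. Restored early peaks implicate the trap or loading path, so replace the trap. Continued loss points to excess organic in mobile phase A or inadequate column equilibration.

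Samples run since the change will underrepresent hydrophilic peptides and should be reinjected before any quantitative comparison.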